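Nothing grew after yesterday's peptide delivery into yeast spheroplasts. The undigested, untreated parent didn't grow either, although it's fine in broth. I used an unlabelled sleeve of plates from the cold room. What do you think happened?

My bet is the plates. Your untreated parent saw neither enzyme nor peptide and grows in broth, so the delivery can't explain its failure. The possibilities, in order, are these:

1. The sleeve is the wrong medium. It could contain a drug such as G418 or lack a nutrient your strain needs. Set it aside and pour fresh YPD.

2. It is too early. Colonies usually take two days at 30°C, and regenerating spheroplasts take three to five or more. A heavy parent inoculum should show overnight, but if you plated a dilution, this becomes the likeliest explanation. Look for microcolonies under the microscope and keep incubating.

3. Something went wrong with incubation or plating. Check the incubator with a thermometer, recheck your dilutions, and use glass beads if the spreader might have been hot.

To tell these apart, streak the parent heavily on one mystery plate and one known YPD plate today, and incubate them together. Growth only on YPD tomorrow implicates the sleeve. Growth on both points to timing or yesterday's plating, while growth on neither suggests the incubator.

For the repeat, use plates containing 1 M sorbitol, since spheroplasts burst on ordinary medium even when the parent grows happily. Keep sorbitol in every wash and dilution, spin gently, and embed the cells in sorbitol top agar at about 45°C. Plate the untreated parent, spheroplasts without peptide and spheroplasts with peptide, which separates digestion damage from peptide toxicity. If only the parent grows, shorten the digestion, and if only the peptide sample fails, lower the dose.

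If you are delivering protein with Xfect, you may not need spheroplasts, since intact S. cerevisiae and Candida utilis take it up about as well. Try intact early-log cells in salt-free 10 mM MES, pH 6.0, alongside, and drop the digestion if delivery is comparable in your strain.

If you have any of yesterday's suspension left in sorbitol, plate it on the proper medium as soon as you can, as you may still recover cells.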